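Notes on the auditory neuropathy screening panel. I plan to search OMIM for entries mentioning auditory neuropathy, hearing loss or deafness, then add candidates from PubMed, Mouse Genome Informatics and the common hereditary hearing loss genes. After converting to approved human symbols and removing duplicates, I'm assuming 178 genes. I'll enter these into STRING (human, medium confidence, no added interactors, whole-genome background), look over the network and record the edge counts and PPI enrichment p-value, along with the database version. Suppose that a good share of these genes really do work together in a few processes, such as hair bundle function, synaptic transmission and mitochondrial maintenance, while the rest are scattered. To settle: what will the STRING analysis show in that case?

Any 178 genes will pick up some edges at medium confidence, so could the network look connected by chance? The picture alone could mislead, but the PPI enrichment test makes exactly this comparison. It sets the observed edge count against the number expected for a random set of the same size and degree distribution, so chance connections are already in the baseline.

Real functional groups should far exceed that baseline. As a rough illustration, 30 hair bundle genes offer 435 possible pairs, and linking a third of them gives 145 edges from that group alone. Synaptic and mitochondrial groups add more. Scattered genes dilute the excess without erasing it. The edges include co-mention in papers, so I'll describe them as functional associations.

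STRING should therefore show dense clusters for hair bundle, synaptic and mitochondrial genes, with other genes loosely attached or isolated. Observed edges will clearly exceed expected edges, probably severalfold, and the PPI enrichment p-value will be very small, quite possibly at the reporting floor of < 1.0e-16.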